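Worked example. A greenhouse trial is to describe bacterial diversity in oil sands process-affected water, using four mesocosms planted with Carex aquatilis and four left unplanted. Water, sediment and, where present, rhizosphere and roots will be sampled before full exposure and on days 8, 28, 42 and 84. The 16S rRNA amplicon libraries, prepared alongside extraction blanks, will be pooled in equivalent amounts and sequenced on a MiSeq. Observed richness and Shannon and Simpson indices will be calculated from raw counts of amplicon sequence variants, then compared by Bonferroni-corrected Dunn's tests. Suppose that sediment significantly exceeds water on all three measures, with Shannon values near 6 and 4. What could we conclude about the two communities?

These indices respond to the number and relative abundance of amplifiable 16S sequences in each extract. Shannon values of 6 and 4, in natural logarithms, correspond to roughly 400 and 55 equally common variants, a sevenfold gap. The question is whether equally diverse communities could produce it.

Unequal sequencing depth is one route, because extra reads uncover extra rare variants. That can shift observed richness, but Shannon changes little once libraries reach several thousand reads, and Simpson depends mainly on common variants. Water libraries would need to have nearly failed to lose two Shannon units, which equivalent pooling makes unlikely and read totals would reveal. Depth alone would give a richness difference with much the same Shannon and Simpson values.

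Sediment also retains DNA from dead and settled cells. This could raise its apparent diversity, but to explain the whole gap, relic DNA would have to supply a large share of the reads and be far more varied than the living community. Some inflation is plausible, but sediment's particle surfaces and redox gradients give good reason to expect a real difference. Reagent contamination would matter most in low-biomass water, probably adding variants there, and the blanks would expose it.

The supported conclusion is that sediment holds a more diverse bacterial community than the water in these mesocosms, as measured by 16S DNA, with more detected variants and less dominance by a few. The exact richness gap depends somewhat on depth, but the ranking stands. It does not by itself establish activity, pollutant degradation or an effect of Carex.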